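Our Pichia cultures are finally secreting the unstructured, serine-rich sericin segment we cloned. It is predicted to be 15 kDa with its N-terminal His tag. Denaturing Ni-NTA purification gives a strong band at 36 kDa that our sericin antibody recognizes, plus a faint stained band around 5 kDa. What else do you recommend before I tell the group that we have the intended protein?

Find out whether those bands are two pieces of your protein. The small one could carry the tag, while the large one could be a fragment slowed by O-mannosylation. Such fragments can survive denaturing nickel purification without a tag, probably by binding through neighboring histidines, so check your sequence for clusters.

Most importantly, send both bands for Edman sequencing to locate their starts. Also compare anti-His and sericin blots, ideally including a construct tagged at the opposite end. Tell the group that the product may be truncated until you have evidence for both termini.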